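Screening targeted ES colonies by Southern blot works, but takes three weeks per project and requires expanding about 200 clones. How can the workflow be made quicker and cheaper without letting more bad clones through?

Screen by PCR in 96-well format and keep the Southern for the best six to ten clones. Most of the saving comes from not expanding negatives, and the clones you finally use still face the same blot, plus a copy-number check.

1. Pick colonies into 96-well plates and split them into replicas. Freeze one at −80 °C and lyse another overnight with proteinase K.
2. Run junction PCR across the shorter arm, with one primer in the cassette and one outside the homology. Establish the assay beforehand on a known positive or a control template diluted to single-copy level in genomic DNA, and include an endogenous amplicon of similar length so that poor lysates aren't scored as negatives.
3. Test the positives across the other junction, and sequence the mutation or distant loxP site, since crossovers can leave these behind.
4. Count cassette copies and wild-type alleles by qPCR or ddPCR, and test for vector backbone. For an autosomal target you want one cassette, one remaining wild-type allele and no backbone. This catches concatemers and extra insertions that junction PCR misses, and intermediate values flag mixed clones. Reject clones that still have two wild-type copies, even if both junctions are correct. Targeting can leave a normal copy beside the mutant one, and a duplication extending beyond the diagnostic restriction sites gives the expected Southern band sizes too.
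5. Expand only the survivors. Confirm them by Southern with external probes on both sides and a cassette probe, then count chromosomes and test for mycoplasma. Take two or three independent clones forward.

The first four steps should take about a week once the plates are confluent, so the final blot can run while you expand and karyotype.

If the arms are too long for dependable PCR, as with BAC vectors, use loss-of-allele qPCR as the primary screen. It needs more uniform DNA but scales well across projects.

You can also pick fewer colonies by cutting the target with Cas9, which often makes 48 to 96 enough, although you must then check the other allele for indels and deletions. For the first project, blot one full plate alongside the PCR to see whether the new screen misses anything.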